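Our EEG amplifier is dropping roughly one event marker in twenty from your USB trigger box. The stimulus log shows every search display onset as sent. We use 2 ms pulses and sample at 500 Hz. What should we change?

Lengthen the pulses to 10 ms. At 500 Hz the amplifier reads its trigger input every 2 ms, so a 2 ms pulse has no margin, and one that runs slightly short can fall between samples. The stimulus log only shows that the software issued the command. Return the lines to zero for at least 10 ms between codes, too.

To check, send 1,000 markers using your real task script and count them in the recording. You don't need a participant, and at the present rate you'd lose about 50, so a full count is convincing. If some still go missing, work through these in order.

1. Markers may be colliding. If losses occur when display onset falls close to a response or fixation marker, or you see unexpected codes, space the markers at least 20 ms apart or give onset its own bit.
2. USB buffering may be shortening the pulse. If your script sends separate on and off commands, they can arrive almost together. Use a hardware-timed pulse if available, or flush after each write, and plug directly into the computer with USB power saving off. An oscilloscope on the output will show whether every pulse leaves at full width.
3. A line may be loose or misconfigured. If losses cluster on particular codes, or the pulses leave the box intact, reseat or swap the cable and check the amplifier's polarity, enabled bits and debounce setting.

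If you can't change the pulse width, sample at 1,000 Hz or preferably 2,000 Hz. A photodiode on a corner of the screen, recorded on an auxiliary channel, is a good fallback and also measures your display lag.

Your existing recordings are probably recoverable. Match the surviving markers to the stimulus log by their intervals, fit a straight line between the two clocks for each recording, and fill in the missing onsets, checking that the residuals are within a sample or two.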